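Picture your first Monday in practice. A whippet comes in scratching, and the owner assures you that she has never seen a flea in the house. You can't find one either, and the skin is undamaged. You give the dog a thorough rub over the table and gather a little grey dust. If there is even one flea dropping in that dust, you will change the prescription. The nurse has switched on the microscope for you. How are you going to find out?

Flea dirt is mostly dried blood, so water spreads a tiny speck into a much larger stain. That is probably why wet paper catches traces that you would overlook under the microscope. So halve your dust before adding anything. Put half on white blotting paper with three drops of water, let it dry for ten minutes, tap it clean and look for reddish halos. Search the rest in liquid paraffin for dark red particles, because paper occasionally misses too. If either shows anything characteristic, call it positive. An empty slide alone does not clear this whippet.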